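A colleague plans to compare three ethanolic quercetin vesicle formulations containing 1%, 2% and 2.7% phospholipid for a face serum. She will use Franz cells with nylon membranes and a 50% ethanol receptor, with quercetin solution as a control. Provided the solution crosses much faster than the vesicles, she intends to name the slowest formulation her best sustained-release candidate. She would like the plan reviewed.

Change the membrane before starting. Nylon can make a lipid-rich quercetin formulation release about three times more slowly than PTFE does, turning the fastest into the slowest. Her control's rate would give no warning, because solution crosses both at similar speeds. Part of her sustained release could therefore come from the nylon. PTFE holds back less drug and has shorter lags, which makes it the better choice without proving its ranking true. She should run everything on hydrophobic 0.2 µm PTFE, presoaked for an hour in equal volumes of ethanol and water.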